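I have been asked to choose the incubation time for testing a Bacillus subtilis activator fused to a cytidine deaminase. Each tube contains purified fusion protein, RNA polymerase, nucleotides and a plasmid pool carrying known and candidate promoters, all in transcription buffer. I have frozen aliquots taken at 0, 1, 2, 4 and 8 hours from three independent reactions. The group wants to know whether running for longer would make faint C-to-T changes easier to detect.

My first thought is whether waiting could lose signal. That can happen when such a fusion is expressed in growing bacteria, where editing may peak at about a day and then sink across targets, probably because cells with costly mutations are outgrown. It requires edited DNA to be copied less often than the rest.

These tubes hold purified proteins and plasmids. Nothing divides and no plasmid replicates, so an edited molecule cannot be outcompeted. There is no glycosylase to remove uracil either. I can treat this as ordinary product accumulation.

1. I will purify DNA from each aliquot and amplify the promoters with a uracil-tolerant polymerase, since the edits are still uracils and would stall many proofreading enzymes.
2. I will sequence the products, choose each promoter's most edited base, and follow that position through the series, using time zero to set the background.
3. I will fit f = A(1 − exp(−kt)), where A is the plateau and k is the apparent rate. I will let A lie below one, because some templates may be inaccessible and the reagents may run down.
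4. I will take ln(10)/k, or about 2.3/k, as the time needed to reach 90% of the plateau, using the slower known targets. If their curves are still straight at eight hours, I cannot estimate the plateau and will extend the series.
5. I will run deaminase-only and no-enzyme tubes for the same duration, because untargeted changes accumulate too.
6. I will keep sites that exceed those controls in all three reactions and confirm new ones with a binding assay. I will not read editing frequency as affinity.

My answer to the group is that a longer incubation should raise editing until it levels off. I will use the longest convenient time at which targets remain clearly above the controls.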